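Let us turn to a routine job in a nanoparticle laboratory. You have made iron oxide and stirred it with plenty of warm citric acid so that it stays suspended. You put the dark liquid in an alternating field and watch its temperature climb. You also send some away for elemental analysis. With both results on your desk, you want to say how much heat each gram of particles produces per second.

An iron assay counts iron whether or not it can heat. After warm citric acid treatment, often only about half remains in working particles, with the rest dissolved or in ultrasmall fragments. Divide by all of it and you shortchange your particles.

Fortunately, the working particles saturate magnetically. So freeze some final fluid, measure moment against field, subtract the background, and trace the high-field line back to zero. That intercept, over the magnetization per gram for cores of your size, is their mass. Divide power by that mass for matching volumes, and keep total iron as your cross-check.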